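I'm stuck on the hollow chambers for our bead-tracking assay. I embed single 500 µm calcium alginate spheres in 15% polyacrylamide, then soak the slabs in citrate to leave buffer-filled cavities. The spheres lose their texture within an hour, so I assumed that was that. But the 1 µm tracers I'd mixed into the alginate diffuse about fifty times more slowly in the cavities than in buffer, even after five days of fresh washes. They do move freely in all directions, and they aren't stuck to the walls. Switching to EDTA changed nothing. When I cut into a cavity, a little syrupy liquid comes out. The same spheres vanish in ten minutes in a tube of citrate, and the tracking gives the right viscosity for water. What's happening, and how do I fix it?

Your cavities are almost certainly full of dissolved alginate. Citrate and EDTA remove the calcium, but the chains are too large to escape through 15% polyacrylamide. In a tube they simply disperse, whereas here they remain as that syrup, so more washing won't help.

You need to cut the chains or give them an exit:

- Try alginate lyase first, at around 1 mg/mL in neutral buffer at 37 °C for two or three days, then wash out the fragments. The enzyme will enter such a tight gel slowly, if at all, so use thin slabs or microinject it.
- If the chambers needn't stay sealed, cast against fine wires to leave two channels, flush out the syrup and reload with tracers.
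- For new slabs, try partially oxidized alginate, which hydrolyzes into shorter chains over days at 37 °C. Or shorten the chains beforehand, since even low-viscosity grades can stay trapped: stir at 20 mg/mL and 80 °C for three days, covered, then dialyze at 3.5 kDa and freeze-dry. Clearance varies between gels, and yours may retain even these, so test one slab. Either way, check that it still forms good spheres.

For a quick confirmation, add lyase to some recovered syrup, where tracer diffusion should speed up sharply. Then track an intact treated cavity, well away from the walls, until the value plateaus. You want about 0.45 µm²/s at room temperature.

If it stays low, cast open wells, fill them with tracers in buffer and cap them with a second slab. Avoid switching to gelatin spheres, since those chains would be trapped too.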